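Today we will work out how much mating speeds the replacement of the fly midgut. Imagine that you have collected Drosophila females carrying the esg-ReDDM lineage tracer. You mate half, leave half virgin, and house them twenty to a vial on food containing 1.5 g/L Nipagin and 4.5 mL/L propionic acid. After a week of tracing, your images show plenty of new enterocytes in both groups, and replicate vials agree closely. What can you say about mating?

A quick verdict of "no effect" would mistake an active gut for a resting baseline. Full renewal normally takes roughly four weeks, so your virgins should have few new enterocytes by now.

Their food is the first suspect. Virgin vials can grow microbial slime, probably because there are no larvae to stir the surface. Microbial stress can raise stem cell divisions severalfold, enough to hide or reverse the effect of mating. More replicates will not help if most virgin vials share the problem.

So begin with a pilot. Keep virgins at your planned density, temperature and transfer interval, and look daily for a glossy or sticky coating. If you see one, raise Nipagin to about 3 g/L for both groups, with equal solvent. Check that the food stays clean and that survival and egg laying are normal. Move everyone to fresh food every day or two, sooner if film returns.

Decide in advance to exclude slimy vials, log each surface at transfer, and report exclusions by group. Then repeat the tracing, add phospho-histone H3 counts at known times after mating, and calculate the mated/virgin ratio with vials as replicates.

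Run both groups under the old conditions as well. If cleaner food lowers virgin renewal and a gap opens, husbandry probably explained your null. If both groups stay low, check mating success, sampling time and a strain known to respond. To claim no appreciable effect, you need a clean baseline and a confidence interval that excludes a meaningful change.

This advice comes from bench experience without a controlled dose comparison, and the role of larvae is an inference. You need no extra preservative if vials are clean and virgin renewal is low, and germ-free flies escape the problem altogether. If you study the microbiota, you may prefer frequent transfers to extra Nipagin, although both alter it.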